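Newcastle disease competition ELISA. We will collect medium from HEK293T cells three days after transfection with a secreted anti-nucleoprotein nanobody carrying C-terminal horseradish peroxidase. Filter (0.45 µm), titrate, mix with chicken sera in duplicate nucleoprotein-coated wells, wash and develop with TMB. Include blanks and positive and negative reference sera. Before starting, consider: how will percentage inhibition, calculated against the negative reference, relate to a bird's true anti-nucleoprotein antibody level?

Let's follow the probe from the cell to the well. First it must fold and be secreted, and we might worry that a peroxidase roughly three times the nanobody's size would obstruct binding. But the nanobody folds independently, and its C terminus lies at the opposite end from its binding loops. A modest affinity loss would only shift the working dilution. A loss large enough to ruin the assay is unlikely and would be obvious at titration.

Next we collect and filter. Some probe stays in cells or on the membrane, and some may lack haem or be clipped, leaving molecules that bind without making colour. These reduce signal, but every well receives the same mixture, so that loss largely cancels against the negative reference. They would matter if we needed a large excess of probe to get usable colour, which would make weak sera compete poorly. Peroxidase detection is sensitive enough that we should find a subsaturating dilution.

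In the well, the probe either binds nucleoprotein or is excluded by chicken antibody and washed away, along with the unbound serum. Only antibodies that cover or disturb its epitope register, so birds with equal total anti-nucleoprotein antibody can differ in inhibition through specificity and avidity. With polyclonal sera and bulky IgY, we expect this to add scatter while preserving the overall trend.

So more antibody means less retained peroxidase and higher inhibition, calculated as 100 × (1 − sample OD/negative OD) after blank subtraction. Against log antibody concentration, we expect a roughly sigmoid curve, near zero for negative birds, rising through a useful middle range, and levelling off for strong sera. It is a sound semiquantitative measure, although 80% inhibition doesn't mean twice the antibody of 40%. To compare birds on the plateau, we would dilute their sera serially.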